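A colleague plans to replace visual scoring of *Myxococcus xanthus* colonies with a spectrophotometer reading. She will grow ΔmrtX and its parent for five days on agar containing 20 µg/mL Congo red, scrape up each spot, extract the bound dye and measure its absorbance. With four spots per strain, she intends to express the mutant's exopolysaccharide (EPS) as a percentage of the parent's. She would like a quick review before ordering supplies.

The absorbance of each extract depends on how much colony grew and how much dye that material held. Congo red at this dose restricts ΔmrtX more than its parent, while other stains show no EPS defect. Her percentage could therefore present a growth difference as EPS loss. Dividing by protein would adjust for biomass, but would still compare unequally inhibited cultures.

I recommend changing the stain. She should prepare 0.5% CTT, 0.5% agar plates with calcofluor white (50 µg/mL), trypan blue (20 µg/mL) or neither. Each gets 20 µL spots of parent, mutant and EPS-negative ΔpilA at 3 × 10^8 cells/mL, followed by five days at 33°C.

The essential step is confirming that every strain grows about as well with dye as without, since these dyes cannot be assumed harmless. If growth suffers, less dye is the first thing to try, though contrast may fade.

Once growth matches, she should compare ultraviolet fluorescence and blue color against both controls, and report that qualitative result in place of a percentage.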